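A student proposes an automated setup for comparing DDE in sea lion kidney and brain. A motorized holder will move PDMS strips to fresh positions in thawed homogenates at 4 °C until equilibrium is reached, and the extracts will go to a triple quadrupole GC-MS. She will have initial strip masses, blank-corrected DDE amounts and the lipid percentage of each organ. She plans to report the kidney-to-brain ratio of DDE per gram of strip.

**1. What would a quick calculation get wrong?**

It would count DDE in absorbed lipid as DDE in the polymer. Strips gain about twice as much weight in kidney as in brain, which inflates her ratio by roughly 7% if the gain is equilibrated lipid and the lipid/PDMS partition coefficient, K, is 23. Her lipid percentages would point the wrong way, since brain is fattier.

**2. What should she measure instead?**

She should weigh each clean, dry strip on a microbalance, then weigh it again after exposure, wiping, a brief water rinse and drying. Triplicates and blanks for both organs will show whether gains exceed weighing noise and match blank-subtracted extractable lipid.

**3. Will each strip's own gain give the best correction?**

My guess is that it will, as long as those checks pass. She should start with C = A / [m(1 + Kf)], where A is the blank-corrected amount, m the initial mass and f the gain divided by m. She should report the ratio of corrected concentrations, falling back on organ mean gains if noise dominates.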